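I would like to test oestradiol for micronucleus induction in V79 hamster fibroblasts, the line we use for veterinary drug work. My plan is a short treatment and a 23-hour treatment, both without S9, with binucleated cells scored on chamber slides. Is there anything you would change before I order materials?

Micronuclei form when damaged cells divide, so counts depend on timing. TK6 cells are negative after 23 hours of oestradiol but positive after 48. That may not carry over to V79, so check.

Run vehicle and 40–60 µM at 23 + 23, 48 + 23 and 23 + 48 hours of exposure plus recovery, with cytochalasin B for the last 23. Keep relative population doubling above about 50%.

If all are negative, verify assay sensitivity. If the first is positive, keep your timing. If only the longer two are, harvest later. If only 48 + 23 is, lengthen the exposure.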